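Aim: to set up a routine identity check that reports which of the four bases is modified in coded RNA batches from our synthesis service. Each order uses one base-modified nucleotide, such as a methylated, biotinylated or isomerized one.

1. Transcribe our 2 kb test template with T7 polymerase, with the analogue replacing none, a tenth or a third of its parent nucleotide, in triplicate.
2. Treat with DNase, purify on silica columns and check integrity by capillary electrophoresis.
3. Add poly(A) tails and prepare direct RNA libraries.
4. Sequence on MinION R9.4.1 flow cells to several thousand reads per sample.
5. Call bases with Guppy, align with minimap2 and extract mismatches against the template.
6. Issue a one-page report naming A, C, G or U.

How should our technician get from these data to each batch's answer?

The tempting rule is to group mismatches by template base and name whichever base has the most. Direct RNA calls have substantial, uneven background errors, but your unmodified transcript lets you subtract these position by position. Residual DNA and degradation are covered by the cleanup and electrophoresis, and several thousand reads should reveal modest shifts. T7 may discriminate against an analogue, so the two doses are best read as a trend.

The more serious difficulty is that an R9.4.1 pore senses about five nucleotides at once. A modified base disturbs the current throughout that window, and Guppy can place the resulting error on an unmodified neighbour. Pseudouridine tends to be miscalled as C at its own position, so the simple rule may work for it. Some methylations give weak or displaced errors, while bulky biotin adducts can cause broad miscalls, deletions or lost reads. Errors on neighbours also increase with dose and recur across triplicates, so a wrong letter could look convincing.

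The template offers a way through, because 2 kb supplies hundreds of contexts for each base. If C is modified, excess errors should concentrate in windows containing C and fade in stretches lacking it, whichever letter is actually miscalled. That comparison uses data you already collect, although its sensitivity will vary with the chemistry.

I would give the technician a fixed script that subtracts the unmodified mismatch rate at each position, then fits four models relating the excess to the presence of A, C, G or U at each position of the surrounding five-base template window. It should name the best-fitting base only when that base clearly wins and its effect rises with dose, and otherwise report an inconclusive result. As the one further precaution, set that winning margin using known batches of each analogue you offer. I am confident that simple tallies risk misidentification, and moderately confident that this approach will resolve most of your analogues.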